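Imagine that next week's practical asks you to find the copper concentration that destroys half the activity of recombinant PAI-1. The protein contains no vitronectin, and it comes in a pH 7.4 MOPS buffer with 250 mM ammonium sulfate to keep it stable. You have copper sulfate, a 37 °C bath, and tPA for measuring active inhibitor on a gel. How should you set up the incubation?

A copper dose response belongs to the buffer as well as the protein. At 250 mM, ammonium sulfate suppresses inactivation and makes PAI-1 look resistant. So bring the final salt to 100 mM, including what the stock contributes. Incubate 4 µM protein with zero and 5–1000 µM copper, readjusted to pH 7.4, for 30 minutes at 37 °C. Add equimolar tPA and normalise the background-corrected complex to the incubated copper-free tube. Dilution probably restores sensitivity, so confirm that activity falls, then read your halving dose from this low-salt curve.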